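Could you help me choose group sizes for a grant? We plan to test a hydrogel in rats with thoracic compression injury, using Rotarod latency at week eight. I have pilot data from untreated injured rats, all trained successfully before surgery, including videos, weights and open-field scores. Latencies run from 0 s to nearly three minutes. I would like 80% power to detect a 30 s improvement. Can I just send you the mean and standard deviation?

The usual approach puts that standard deviation straight into a power formula, but your zeros may mix rats that could not stay on with rats that never tried. Refusal can affect a third to a half of injured rats, though the evidence is thin and your rate may differ.

1. Write down the criterion and analysis first. An attempt means grasping with the forepaws and trying to stay on, which thoracic injury leaves possible.
2. Have two blinded raters code the videos for attempts separately from latency, and check their agreement, since the criterion is unvalidated. Attempts keep their times, including 0 s for inability. Non-attempts are blank. Review zeros from rats with weight-supported stepping.
3. Average attempted trials per rat. Calculate the mean m and standard deviation s of those averages, and the fraction p of rats with no attempt.
4. For a difference d at two-sided 5% significance, you need about 16s²/d² participating rats per group. Divide by (1 − p). If s were 30 s and p one third, you would enrol about 24.
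5. Compare this with scoring refusals as zero. If refusal is unrelated to ability or treatment, the difference becomes (1 − p)d and the variance (1 − p)s² + p(1 − p)m². With latencies around 120 s, the same example needs roughly 150 per group.
6. In the main experiment, film trials and record grasp and effort blind, followed by stepping, outcome code, retries, latency, weight and open-field score. After a non-attempt, allow rest and two retries, checking pain, illness and cage-lid grip before coding refusal.
7. Treat sessions without attempts as missing, and report refusals by group and week. Refusal may reflect impairment, so also analyse it as zero and state whether the conclusion changes. Check late declines against weight.

This coding has not been shown to reveal treatment effects. Keep open-field scoring primary, and power for it, unless your pilot shows good participation.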